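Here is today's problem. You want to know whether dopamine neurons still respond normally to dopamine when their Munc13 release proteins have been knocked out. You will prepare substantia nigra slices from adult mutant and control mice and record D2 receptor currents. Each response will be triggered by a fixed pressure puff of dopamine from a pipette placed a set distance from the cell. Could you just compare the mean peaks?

These currents arise when dopamine leaves your pipette, binds D2 receptors on the recorded cell, and opens potassium channels. Their size depends on how much dopamine arrives and how well the cell responds.

Now, there is an experiment in these same slices where you would need more care. When you evoke the current with a stimulating electrode, the tissue has to supply the transmitter. About half of that response in Munc13 mutants is reversibly removed by the α2 adrenergic agonist UK14,304, compared with about a sixth in controls. Before crediting such a remnant to dopamine neurons, you would apply the agonist and then its antagonist, idazoxan, in both genotypes.

But who supplies the transmitter today? You do. Whether that drug suppresses release from norepinephrine axons, as suspected, or from dopamine neurons themselves, your puff bypasses the release step altogether.

So yes, compare the peaks. Average the cells from each mouse, divide the mutant mean by the control mean, and report that ratio with a confidence interval based on mice.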